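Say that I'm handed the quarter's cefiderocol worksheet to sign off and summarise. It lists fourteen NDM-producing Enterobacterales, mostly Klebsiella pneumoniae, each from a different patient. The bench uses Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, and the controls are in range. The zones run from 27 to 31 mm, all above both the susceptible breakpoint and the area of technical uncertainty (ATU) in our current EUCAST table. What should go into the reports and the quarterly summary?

A clearly susceptible cefiderocol zone agrees with broth microdilution in these organisms. That lets me take this worksheet at face value.

The trouble with NDM- and VIM-producing Enterobacterales comes when zones fall within or below the ATU. With the discs and agar we use, most such isolates test susceptible by commercial microdilution, including about three quarters of those below the ATU. A result of that kind has to wait for a minimum inhibitory concentration before it is reported or counted. My smallest zone is 27 mm, however, and that is clear of the uncertain range. Nothing on this sheet needs to wait.

So the work is an ordinary sign-off.

1. I'll match each row to its specimen number and organism identification, and record that the day's control was acceptable.
2. I'll enter each diameter with its interpretation from the current Enterobacterales table, which is susceptible in every case.
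3. I'll authorise the fourteen reports, with our standard carbapenemase and infection control comments.
4. For the summary, I'll divide the susceptible isolates by all isolates tested. Each comes from a different patient, so there are no duplicates to remove, and the answer is 14 out of 14.
5. I'll state the method as EUCAST disc diffusion and give the disc strength, both manufacturers and the breakpoint version.

As with any small group, I'll print the counts beside the percentage so that readers can see how many isolates it describes. The figure contains no unconfirmed resistant results, so it does not need to be marked as provisional or as a lower estimate.

There is no call for broth panels, repeat plates or referral. I'll release all fourteen as susceptible to cefiderocol and enter "14/14 (100%), by disc diffusion" as the final figure for the quarter.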